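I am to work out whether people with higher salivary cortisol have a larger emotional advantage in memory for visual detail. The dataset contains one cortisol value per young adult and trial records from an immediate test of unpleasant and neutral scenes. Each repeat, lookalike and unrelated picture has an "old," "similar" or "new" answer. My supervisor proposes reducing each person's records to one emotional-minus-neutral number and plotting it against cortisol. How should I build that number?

The plot will inherit whatever I choose as the memory score. In young adults tested immediately on scenes, crediting "similar" answers to lookalikes gives unpleasant scenes the advantage, while crediting "new" gives it to neutral scenes. The average of my proposed number can therefore change sign with scoring, and I have no established basis for preferring either version.

For each person and category, I will calculate P(similar | lookalike) − P(similar | unrelated) and P(new | lookalike) − P(new | repeat). Each P is the proportion of that picture type given that answer. I will subtract neutral from unpleasant separately for each score and make two cortisol plots, since opposite averages alone don't tell me the slopes.

I will also report all response proportions and recognition, P(old | repeat) − P(old | unrelated).

If the category rankings or cortisol relationships conflict, I will say that the result depends on scoring. Before claiming a detail advantage, I will then propose testing new participants, with cortisol sampling, on a forced choice between each original and its own lookalike.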